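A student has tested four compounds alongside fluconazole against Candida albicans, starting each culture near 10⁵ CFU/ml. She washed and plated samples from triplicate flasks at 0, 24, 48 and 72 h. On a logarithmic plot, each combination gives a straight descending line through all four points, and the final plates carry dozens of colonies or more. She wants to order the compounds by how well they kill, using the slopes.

A viable count reflects both death and division. When survivors resume growing, the curve bends upward, and an early slope overstates lasting killing. Here the lines stay straight and countable through 72 h, so one constant, k, describes each:

log₁₀ N(t) = log₁₀ N(0) − kt.

Setting t to 72 h gives a net kill of log₁₀ N(0) − log₁₀ N(72) = 72k. Ordering by slope therefore matches ordering by final kill. She should proceed as planned, fitting each flask, averaging k for each compound, and ranking from largest to smallest with replicate variation shown.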